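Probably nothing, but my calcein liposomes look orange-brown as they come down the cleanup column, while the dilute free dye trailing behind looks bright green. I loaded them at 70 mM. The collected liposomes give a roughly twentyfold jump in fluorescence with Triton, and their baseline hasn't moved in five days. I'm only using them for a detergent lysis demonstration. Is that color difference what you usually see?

Yes, that's just what a good calcein preparation looks like. At 70 mM, the trapped dye is strongly self-quenched, so you mainly see its absorption color, which is orange-brown. The free dye becomes diluted on the column and fluoresces bright green. A twentyfold jump with Triton and a steady baseline over five days confirm that the liposomes are well loaded, well separated and holding their contents.

Keep them in the fridge in the dark, don't freeze them, and dilute them in the same buffer you used for the column. For the demonstration, put two tubes of diluted liposomes under blue light in a dim room and add Triton to about 0.1% in one. Try the dilution beforehand, since an overly concentrated sample can still look dull after lysis.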